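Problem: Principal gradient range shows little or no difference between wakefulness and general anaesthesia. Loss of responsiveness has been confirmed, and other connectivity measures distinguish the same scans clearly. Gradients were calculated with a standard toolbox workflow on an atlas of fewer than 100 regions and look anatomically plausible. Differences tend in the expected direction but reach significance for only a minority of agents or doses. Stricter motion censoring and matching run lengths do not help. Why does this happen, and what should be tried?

The likeliest cause is the default threshold and kernel. Toolboxes such as BrainSpace keep each region's strongest 10% of connections, leaving fewer than ten on this atlas. Those tend to survive anaesthesia, so maps look plausible while weaker connections that change may be discarded. The normalised angle kernel may flatten differences further.

Recompute with a cosine kernel at 10%, raising density for all scans if any affinity graph fragments. Separately, try normalised angle keeping 20%, 50% and 90% or more. Alpha usually matters little, so leave it at 0.5. The best settings may vary between datasets, so compare standardised effect sizes and look for separation that grows consistently across agents. Plan and report the whole sweep, avoid choosing by p value, and confirm the chosen setting on held-out scans.

If nothing changes, check that gradients retain their eigenvalue scaling, since normalising each scan can erase contraction. Next, compare components against a common awake template, because the first two can swap order. If range remains insensitive, use dispersion across the first three gradients, or rely on the connectivity measures that already work.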